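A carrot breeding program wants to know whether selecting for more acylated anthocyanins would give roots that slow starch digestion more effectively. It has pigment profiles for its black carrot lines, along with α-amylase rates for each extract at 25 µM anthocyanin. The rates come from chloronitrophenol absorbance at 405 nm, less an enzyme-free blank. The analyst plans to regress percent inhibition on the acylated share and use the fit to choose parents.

Each optical slope arises as background drift plus k × v, where v is the true rate and k is absorbance per unit product concentration. Blanking removes only the drift, leaving:

Apparent relative rate = (k_sample/k_control) × (v_sample/v_control).

A larger k can therefore cancel a smaller v. That mechanism is unproven, but black carrot preparations, even after HPLC, can inflate apparent rates enough to conceal inhibition. The regression would inherit this error.

Heat avoids k. For cell volume V and heat per mole H, baseline-corrected power is P = H × V × v. Consuming all the starting substrate, at concentration S0, yields Qtot = H × V × S0. Dividing gives v = S0 × P/Qtot. Cumulative heat Q likewise gives remaining substrate, S = S0 × (1 − Q/Qtot).

Accordingly, inject enzyme once, to about 5 nM, into 1 mM substrate in a calorimeter at 37 °C, with and without 100 µM anthocyanin. Record to completion, confirm similar total heats, and compare v at equal S. Repeat at 25 µM. If only heat reveals inhibition there, regress the calorimetric values.

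Laboratories disagree about black carrot's potency, and acylation may not help. Check extracts of verified concentration beside cyanidin-3-glucoside under identical conditions before choosing parents.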